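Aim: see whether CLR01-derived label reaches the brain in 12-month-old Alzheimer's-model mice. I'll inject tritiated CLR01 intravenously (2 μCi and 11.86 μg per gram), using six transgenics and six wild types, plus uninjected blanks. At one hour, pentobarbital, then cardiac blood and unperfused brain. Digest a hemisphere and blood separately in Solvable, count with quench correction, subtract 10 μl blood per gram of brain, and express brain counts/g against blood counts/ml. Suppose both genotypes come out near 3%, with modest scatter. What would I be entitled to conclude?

The brain is unperfused, so the assumed blood volume deserves a calculation. Subtracting 10 μl/g removes one percentage point, meaning that the uncorrected ratio was about 4%. Blood alone would explain that only at 40 μl/g, whereas residual blood after cardiac bleeding is roughly 10–20 μl/g. Even the upper figure leaves 2%, and making no correction gives 4%, so the assumption shifts the estimate without erasing the signal.

I can conclude that a small amount of CLR01-derived label reaches brain tissue by one hour, at roughly 3% of the blood concentration. Entry is similar in transgenics and wild types, so it does not appear to require Alzheimer's-type pathology.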